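In E. coli, genes that import an acid and activate it to a coenzyme A (CoA) thioester can fail to clone together, even with no substrate added. On rich medium without added benzoate, combining the benzoate transporter BenK with a CoA ligase or a CoA-transferase on one plasmid gives no correct clones, although each gene can be cloned alone. With genes for benzoyl-CoA-consuming enzymes included, both combinations can be cloned and retain uptake and activation. Building the smallest module first can therefore stall a project even when a larger construct is obtainable.

The likely reason is that leaky expression converts trace benzoate from the medium into dead-end benzoyl-CoA, draining the cell's limited supply of free CoA unless a consumer recycles it. Alternatively, the extra DNA may simply change expression or assembly of the operon.

1. Look through every planned plasmid, including intermediates, for a transporter and activating enzyme with nothing to consume the thioester. Do not assume that leaving out inducer and substrate keeps the pair inactive, because promoters often leak and yeast extract is chemically undefined.

2. Plan a version with a consumer on the same plasmid, so that you do not depend on obtaining the pair alone. For benzoate, one workable choice is bbsABCD from Geobacter metallireducens, which encodes a thiolase and a dehydrogenase, even if a second plasmid will also carry these genes. A plant biphenyl synthase appears to work too. How fast the consumer must act isn't established.

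3. If the pair alone keeps failing, move to the larger design. To check whether it helps in a different system, assemble both versions side by side with the same vector, competent cells and uninduced rich medium, and compare the fraction of sequence-correct clones.

4. Confirm that recovered clones retain both functions, since toxic constructs select for inactivating mutations. Assay thioester formation, and test uptake by checking whether added benzoate slows growth more than in a transporter-free control. With BenK alone, 10 mM benzoate in LB slows growth about threefold while barely affecting cells without it.

This behavior is known for one benzoate transporter and two activating enzymes in one E. coli cloning system. Whether it extends to other acids, hosts, vectors, chemically defined media or a pair split between two plasmids in one cell isn't established. Cloning just the transporter or just one activating enzyme works in the usual way. When they must share a plasmid and the host cannot use the thioester, plan by default to include your pathway's consuming enzymes with them.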